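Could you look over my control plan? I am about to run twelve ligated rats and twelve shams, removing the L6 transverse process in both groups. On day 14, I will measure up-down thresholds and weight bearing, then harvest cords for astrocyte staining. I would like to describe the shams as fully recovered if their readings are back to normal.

Thresholds and weight bearing are the customary checks, but both can look normal while day-14 shams remain hyperalgesic on the operated side. Add naive rats. Before surgery and at endpoint, grade reactions up to 100 g, from 0 (none) through 2 (withdrawal) to 4 (licking or biting). Calculate the area under max(mean grade − 1.2, 0) from each paw's preoperative threshold upward. Compare the change in area between shams and naives, claiming recovery only if the confidence interval excludes a meaningful excess. Labs report mixed results, so let your own comparison decide.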